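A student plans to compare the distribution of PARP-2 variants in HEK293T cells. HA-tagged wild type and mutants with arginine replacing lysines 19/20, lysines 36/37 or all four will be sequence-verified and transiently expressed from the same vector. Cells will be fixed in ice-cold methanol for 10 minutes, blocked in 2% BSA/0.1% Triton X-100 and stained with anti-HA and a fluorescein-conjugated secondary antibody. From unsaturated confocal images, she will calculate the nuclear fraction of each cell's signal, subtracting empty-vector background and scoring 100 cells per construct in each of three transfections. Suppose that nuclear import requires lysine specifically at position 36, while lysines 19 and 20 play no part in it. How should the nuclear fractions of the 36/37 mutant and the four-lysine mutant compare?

Arginine preserves positive charge, but import here requires lysine itself at position 36. Both mutants lack that residue, and changing lysines 19 and 20 adds no further import defect. The substitutions could alter stability and hence the amount of protein, but nuclear fraction is a ratio within each cell. With background subtracted and images unsaturated, moderate differences in abundance scale nuclear and total signal together, and transient expression already varies widely between cells. The 36/37 and four-lysine mutants should therefore have about the same nuclear fraction, with both shifted towards the cytoplasm and clearly below the predominantly nuclear wild type.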